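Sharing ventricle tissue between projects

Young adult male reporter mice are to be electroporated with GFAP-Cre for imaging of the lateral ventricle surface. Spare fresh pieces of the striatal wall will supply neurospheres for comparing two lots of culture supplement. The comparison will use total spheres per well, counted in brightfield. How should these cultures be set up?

The delivery route determines which cells carry the label. Adult ventricle electroporation leaves sphere-forming cells unmarked, so projects needing labeled spheres use tamoxifen-induced GFAP-CreERT2. This comparison counts spheres regardless of label.

1. Use the spare tissue, because electroporated walls yield normal numbers of spheres.
2. Dissociate it and divide each suspension equally between lots, so animal differences cancel.
3. Add 20 ng/ml EGF to both, so growth stimulation matches.
4. Count full-sized spheres in brightfield, since total yield is the endpoint, and compare the lots within each mouse.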